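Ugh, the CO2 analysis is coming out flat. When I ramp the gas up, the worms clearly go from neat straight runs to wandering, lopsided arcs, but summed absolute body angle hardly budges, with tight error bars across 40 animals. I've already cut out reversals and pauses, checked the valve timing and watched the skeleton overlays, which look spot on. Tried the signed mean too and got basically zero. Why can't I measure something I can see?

Your metric is probably blind to the change. Total bending mixes regular undulation with turning, and undulation tends to weaken as turning grows, leaving the absolute sum nearly unchanged. The signed mean then cancels if worms curve both ways or dorsal and ventral aren't assigned.

Run PCA on pooled wild-type segment angles, covering runs and arcs. Reconstruct each posture from the first two components (eigenworms) to get undulation, which should show regular travelling waves. The remainder is turning. Sum absolute angles for each and compare with each worm's own baseline. I'd expect undulation to fall and turning to rise along the ramp.

For lopsidedness itself, average signed angle along the body and over one full undulation cycle, then take the absolute value before pooling animals. Use each worm's actual cycle length, since CO2 can change frequency. Try it first on one obvious arc, where the signed trace should oscillate around an offset.

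If these stay flat, measure absolute heading change per millimetre from the centroid track, smoothed over a cycle. That directly captures the wandering you see.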